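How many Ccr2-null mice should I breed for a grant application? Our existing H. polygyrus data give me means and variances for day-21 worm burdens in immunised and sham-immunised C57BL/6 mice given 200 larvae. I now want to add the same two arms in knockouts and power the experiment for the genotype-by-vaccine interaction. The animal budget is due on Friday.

Power it for the difference between immunised knockouts and immunised wild types, keeping wild-type shams to verify infection. Your interaction needs sham knockouts, which can die with gut bleeding 7–9 days after that dose, although immunised knockouts survive and expel the worms. Breeding extras will not remove survivor bias.

Evidence on death rates is thin, so budget for a small pilot of sham knockouts with agreed humane endpoints. Also allow for matched groups sampled on days 5–6, to measure larval establishment should the pilot show losses. Report survival alongside every burden.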